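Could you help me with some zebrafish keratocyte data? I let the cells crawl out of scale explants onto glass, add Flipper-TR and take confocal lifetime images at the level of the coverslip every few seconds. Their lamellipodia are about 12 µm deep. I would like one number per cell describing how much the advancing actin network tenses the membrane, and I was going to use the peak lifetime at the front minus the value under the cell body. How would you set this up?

Use the slope of lifetime across the lamellipodium, leaving out the first 2 µm. Your peak falls in a narrow rim that appears whether or not actin pushes. There the slice picks up membrane lifting away from the coverslip, and free membrane reads about 0.25 ns longer than attached membrane. Peak minus body would thus overstate the effect you want.

Start with sectors advancing faster than 0.2 µm/min. Average lifetime by distance from the outline and fit a line from 2 µm to at least 10 µm. Protrusive tension should give a steady inward decline, whereas the retracting rear should give a rim and then a low plateau.

Next, arrest actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, confirming that movement stops. The long slope should vanish while the rim stays. Let that profile set your actual cutoff and, if shapes remain comparable, subtract it distance by distance before fitting.

The offset I quoted comes from mammalian cells, so measure yours by segmenting the upper plasma membrane about 3 µm higher.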